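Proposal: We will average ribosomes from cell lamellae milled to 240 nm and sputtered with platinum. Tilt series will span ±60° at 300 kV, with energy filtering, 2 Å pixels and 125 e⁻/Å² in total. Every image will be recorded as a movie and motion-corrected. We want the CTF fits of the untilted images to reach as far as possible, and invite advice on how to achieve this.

Review: Drift is the customary concern, but your movie correction already addresses it. I am more interested in the depth that each image compresses into one plane. Wherever a readout pools oscillations that are slightly out of step, the finest ones fade, however good the counting statistics. The top and bottom of your lamellae differ in defocus by 240 nm, which probably damps the outer Thon rings. If you responded by concentrating the dose into fewer tilts, you would give up angular sampling and still have short fits.

Please make thickness the variable you control. Between roughly 1 and 9 e⁻/Å², extra dose improves an untilted image's confidence score, while its fitted resolution stays about the same and follows local thickness. Specify an initial milling ceiling of 180 nm, then adjust it using your own plot of fitted resolution against tomogram thickness, since the relationship is only correlational. Use 3° steps, giving 41 images at about 3 e⁻/Å², and verify that the thinner lamellae fit further.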